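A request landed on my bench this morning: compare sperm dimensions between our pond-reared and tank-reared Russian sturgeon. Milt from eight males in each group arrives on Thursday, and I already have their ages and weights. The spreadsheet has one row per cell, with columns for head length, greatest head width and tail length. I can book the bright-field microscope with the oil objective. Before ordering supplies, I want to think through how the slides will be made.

I should stain with Spermac, because it lets me see the head and tail of one cell while keeping their dimensions close to electron microscopy values.

Diff-Quik would be the convenient choice, but these heads swell in it even when fixed. Ordinary timing distorts them before the tails show, longer timing buys only faint tails, and very short dips leave almost no tail to trace. Eosin by itself likewise gives either swollen heads or poor outlines. Handling both groups identically would still leave me reporting oversized heads.

Here is my order of work for Thursday.

1. I will make smears and immerse them in the kit's fixative for 5 minutes.
2. I will air-dry them at 37 °C for 15 minutes.
3. I will stain for 1 minute in A, 1 minute in B and 1 minute in C, washing with tap water after every solution.
4. Once they have air-dried, I will take photographs at 1000×.
5. I will measure roughly 30 cells from each male, assigning the acrosome to the head and the midpiece to the tail.
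6. I will log cells showing the filament of a reacted acrosome separately.

Only a few slides should go through at first. Support for this procedure is thin, and the preference among stains rests on judgment by eye, so I want to check shape as well as contrast. I am looking for slender heads about 8 µm long and about 1.5 µm across or slightly less, with tails of roughly 50 to 55 µm. Rounded or much broader heads would make me suspect swelling, while much shorter tails would point to unstained tips. If changing the time merely exchanges one defect for the other, I will need a different stain. Otherwise, I can finish the batch.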